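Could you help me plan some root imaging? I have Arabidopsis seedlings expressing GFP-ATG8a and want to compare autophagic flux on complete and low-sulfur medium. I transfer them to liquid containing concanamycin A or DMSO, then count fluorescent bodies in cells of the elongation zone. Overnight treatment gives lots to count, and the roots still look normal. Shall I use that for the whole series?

First run atg5-null seedlings carrying your reporter beside wild type, because prolonged treatment might create nonautophagic dots even in normal-looking roots. Sample from early times through overnight in both media, calculating mean counts with concanamycin minus those with DMSO. Your earliest acceptable time is when vacuoles are impaired and the wild-type difference is reliably positive. Your latest is just before the mutant difference leaves zero, whatever its starting count. Pick one time within that span for both media, accepting incomplete inhibition, and retest the mutant there. If no span exists, change the dose or inhibitor.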